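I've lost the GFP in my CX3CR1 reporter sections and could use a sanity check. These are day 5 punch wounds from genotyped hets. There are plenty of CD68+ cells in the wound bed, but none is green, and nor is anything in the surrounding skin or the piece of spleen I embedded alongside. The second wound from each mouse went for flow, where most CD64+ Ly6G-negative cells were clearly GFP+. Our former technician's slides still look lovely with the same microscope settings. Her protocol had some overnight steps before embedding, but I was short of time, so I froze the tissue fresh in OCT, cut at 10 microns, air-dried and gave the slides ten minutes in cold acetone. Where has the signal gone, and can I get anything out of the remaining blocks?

The GFP has almost certainly washed out of the sections. In this reporter it is a soluble protein, so it needs crosslinking in place before freezing. Freezing and thawing break the membranes, and acetone doesn't crosslink, so GFP escapes into the first buffer. Drying and acetone also damage its fluorescence, while membrane-bound CD68 survives. Your blank spleen, positive flow and good old slides all fit, and the overnight steps were very likely paraformaldehyde and sucrose.

The remaining blocks are worth one trial, although recovery may be patchy. Cut fresh sections and put them immediately into 4% paraformaldehyde for 10 to 15 minutes, with no drying or rinse beforehand. Wash, block with 0.1% Triton present, and stain with a polyclonal anti-GFP overnight at 4°C, using a far-red secondary to avoid skin autofluorescence. Use the spleen to judge success, ideally alongside one of your technician's blocks and a GFP-negative control. Anti-GFP is unlikely to rescue the slides you've already washed.

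If the signal is weak or smeared, thaw one block directly in cold 4% paraformaldehyde, fix overnight, cryoprotect and re-embed. Morphology will suffer, but this can retain more GFP because it is fixed before cutting. Failing that, RNAscope for Gfp or Cx3cr1 suits fresh-frozen tissue. The blocks also remain good for CD68, F4/80 and CD64 staining, with your paired flow data supplying the reporter result. I wouldn't rely on anti-CX3CR1 staining without a knockout control.

For the next wounds, go back to her protocol. Typically, that means fixing in 4% paraformaldehyde at 4°C for four hours to overnight, washing, and leaving in 30% sucrose overnight before embedding. Use methanol-free fixative, skip the acetone, and lay the skin flat on filter paper so it doesn't curl. When time is short, the fixed tissue can wait in sucrose in the fridge over a weekend.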